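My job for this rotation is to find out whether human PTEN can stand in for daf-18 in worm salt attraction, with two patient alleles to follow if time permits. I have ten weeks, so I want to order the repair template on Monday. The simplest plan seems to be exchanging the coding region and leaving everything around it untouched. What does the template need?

I need a design that lets PTEN show its function. My simple swap could look null even with the right sequence and a complete transcript, and I would wrongly blame the protein. PTEN does rescue, at least partway, with the native promoter, GFP::T2A, cDNA, unc-54 3′ UTR and selection cassette still present. I'm tempted to tidy away the cassette, but I don't know which piece matters. I'll order the full arrangement, and the patient alleles can wait until my reference clearly beats a matched null, with wild type run that same day.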